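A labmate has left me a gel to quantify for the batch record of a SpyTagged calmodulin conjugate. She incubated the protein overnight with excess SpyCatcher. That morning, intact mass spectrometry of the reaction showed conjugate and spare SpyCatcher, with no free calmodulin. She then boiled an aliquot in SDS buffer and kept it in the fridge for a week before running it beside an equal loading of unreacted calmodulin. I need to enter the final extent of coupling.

Ordinarily I would read coupling from loss of the unshifted band, which can overestimate it if leftover partners keep joining in stored SDS samples. That requires unreacted tagged protein, though, and the mass spectrum showed none before boiling. The reaction was already finished, so a week in the fridge could add little. I will use this gel and calculate 1 − U/U0, with U the free calmodulin intensity and U0 the reference intensity. If the free band is undetectable, I will record coupling as complete within the detection limit.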